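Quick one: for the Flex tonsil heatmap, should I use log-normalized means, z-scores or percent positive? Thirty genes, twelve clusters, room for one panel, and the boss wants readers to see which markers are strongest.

Use log-normalized means, since they keep all genes on one scale and come closest to showing which markers are strongest. Z-scores make a faint gene look as striking as an abundant one, and percent positive saturates for strong markers.

Group the thirty genes by the cluster they mark and use a sequential color scale starting at zero. If immunoglobulin genes swamp everything, cap the scale and say so in the legend. Flex sums about three probes per gene, but often only one or two contribute much, so equally abundant genes can read a few-fold apart. Check per-probe means in raw_probe_bc_matrix.h5 before calling one marker stronger than another.

If your boss means most cluster-specific, z-scores are the better choice. A dot plot also fits one panel, with color for mean and size for percent positive. In Seurat's DotPlot, set scale = FALSE, because it z-scores by default.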